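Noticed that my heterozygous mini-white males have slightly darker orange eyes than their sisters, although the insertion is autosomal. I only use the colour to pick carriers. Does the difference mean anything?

No, that's normal, and you can carry on picking carriers as you are. Males often have darker eyes than their sisters with the same autosomal mini-white insertion. The usual explanation is that white is an X-linked gene and mini-white retains some of its capacity for dosage compensation, even when moved to an autosome. The size of the difference depends on the insertion site, and it doesn't tell you that the neighbouring transgene is expressed more strongly in males.

In a white mutant background, any eye colour marks a carrier of either sex. Pigment deepens over the first few days, so if newly eclosed females are hard to call, compare them with a white-eyed sibling or hold them for a day or two.

The difference only matters if you start using shade to distinguish one copy from two, because a heterozygous male can resemble a homozygous female. In that case, compare flies of the same sex and age, or follow a balancer.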